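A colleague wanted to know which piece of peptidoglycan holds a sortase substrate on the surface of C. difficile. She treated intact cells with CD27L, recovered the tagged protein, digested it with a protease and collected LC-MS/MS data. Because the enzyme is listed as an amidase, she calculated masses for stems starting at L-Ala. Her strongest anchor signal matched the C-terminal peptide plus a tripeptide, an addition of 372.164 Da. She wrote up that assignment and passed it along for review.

The match establishes composition, but the proposed order is probably wrong. Stems released this way can lack L-Ala, and a tetrapeptide without its first alanine has exactly the formula of her tripeptide. The likelier product begins at D-Glu, continues through meso-diaminopimelate (mDAP) and ends in D-Ala. An annotation cannot exclude this, because it may rest on homology alone and intact cells bring their own hydrolases.

She should repeat the search with every stem listed both with and without position 1, then inspect the fragments. Loss of 129.043 Da with alanine retained, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts alanine at a C terminus. Her original assignment instead predicts losses of 71.037 and 200.080 Da. Either conclusion needs several agreeing ions that the protein's own residues cannot explain. An alanine-free companion at +301.127 Da would corroborate trimming.

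The revised report should leave open which enzyme removed L-Ala. Digesting purified, enzyme-free walls would test whether CD27L can do so alone.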